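ATG2A holds two membranes together while passing lipids between them. Mutants meant to stop the passing can also lose their grip, so when they fail to rescue a cell, lipid transfer gets too much credit. One alteration can remove two functions while we count only one.

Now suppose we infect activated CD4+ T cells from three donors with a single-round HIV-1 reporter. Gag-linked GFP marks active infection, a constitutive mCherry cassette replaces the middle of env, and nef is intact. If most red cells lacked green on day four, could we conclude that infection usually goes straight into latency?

Here too, the part we gave up has another job. Envelope, like transfer, is the intended loss. But that stretch is also the tat/rev intron, and a cassette there can deplete both proteins, our equivalent of the lost grip. Transcription and RNA export falter, and we would call a construct defect latency.

Labs disagree about this effect, so check it. Transfect reporter and parent in parallel, and measure spliced tat/rev RNA relative to gag. Prefer a reporter whose cassette sits downstream of the second tat and rev coding exons, even though it loses Nef. And because the latent fraction falls as inoculum rises, run several doses and compare the reporters at matched total infection.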